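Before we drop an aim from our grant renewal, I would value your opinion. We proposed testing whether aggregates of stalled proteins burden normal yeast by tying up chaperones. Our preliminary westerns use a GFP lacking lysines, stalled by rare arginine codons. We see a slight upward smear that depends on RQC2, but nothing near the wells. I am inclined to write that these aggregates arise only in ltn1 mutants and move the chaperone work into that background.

That conclusion would mistake a limitation of the reporter for a property of the cells. Your smear supports CAT tailing, but lysine-free GFP accumulates poorly, possibly because it misfolds, and its aggregates can go unseen in ordinary extracts. Proteasome inhibition plus immunoprecipitation may reveal them, but would disturb the very proteostasis you want to study.

Repeat the test with a sturdier carrier. Replace every lysine in HA-tagged Protein A ZZ with arginine, using preferred yeast codons, and attach a hammerhead ribozyme and in-frame GFP with no stop in between. Make a lysine-containing counterpart, plus versions of both that stop before the ribozyme. Similar bands from those last two show that the carrier tolerates the substitutions.

Clear at roughly 1,000 g for five minutes, since a hard spin discards aggregates. Boil in SDS and blot everything, including the stack. If untreated wild-type cells show a very slow, RQC2-dependent smear, proceed with the chaperone aim. The supporting evidence is qualitative and concerns carrier and ribozyme together, so pilot that exact combination.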